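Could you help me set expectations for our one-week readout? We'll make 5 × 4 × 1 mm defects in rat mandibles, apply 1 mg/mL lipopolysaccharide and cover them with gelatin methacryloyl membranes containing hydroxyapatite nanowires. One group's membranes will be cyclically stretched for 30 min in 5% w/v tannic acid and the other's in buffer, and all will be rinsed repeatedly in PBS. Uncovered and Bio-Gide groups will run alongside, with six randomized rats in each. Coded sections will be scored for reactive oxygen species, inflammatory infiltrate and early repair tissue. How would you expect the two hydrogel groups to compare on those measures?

Your two hydrogel groups share the gelatin, nanowires, stretching and rinses, but the rinses won't make them chemically equivalent. Tannic acid binds gelatin and hydroxyapatite strongly, so some will remain and be released gradually. It scavenges radicals and chelates iron, which should dampen the oxidative and inflammatory response to lipopolysaccharide. It also makes the membrane tougher and slower to degrade, so it should cover the defect better.

I did consider whether that retained tannic acid could kill local cells. Free tannic acid can promote oxidation and apoptosis at roughly tens of micromolar in culture, and your bath is about 30 mM. However, the tissue never sees the bath. Repeated rinsing removes the readily soluble fraction, and what emerges later meets abundant wound protein that binds it, along with fluid turnover that clears it. To reverse the comparison, free concentrations would have to stay toxic through a substantial part of the defect. Some injury right at the membrane surface is possible, but widespread killing is unlikely. TUNEL staining on an adjacent section would show it if present.

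At one week, I'd expect the tannic acid group to have a lower reactive oxygen species signal, less inflammatory infiltrate and somewhat more organized, vascular repair tissue than the buffer group. The first two differences should be clearest. Repair will mostly be granulation tissue and early matrix, with perhaps a little woven bone at the margins, so that difference may be modest with six rats and you shouldn't expect bridging. The buffer group will probably look closer to Bio-Gide on oxidation and inflammation, since neither has comparable antioxidant activity. Credit any advantage to the tannic acid treatment as a whole, because this comparison changes chemistry and mechanics together.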